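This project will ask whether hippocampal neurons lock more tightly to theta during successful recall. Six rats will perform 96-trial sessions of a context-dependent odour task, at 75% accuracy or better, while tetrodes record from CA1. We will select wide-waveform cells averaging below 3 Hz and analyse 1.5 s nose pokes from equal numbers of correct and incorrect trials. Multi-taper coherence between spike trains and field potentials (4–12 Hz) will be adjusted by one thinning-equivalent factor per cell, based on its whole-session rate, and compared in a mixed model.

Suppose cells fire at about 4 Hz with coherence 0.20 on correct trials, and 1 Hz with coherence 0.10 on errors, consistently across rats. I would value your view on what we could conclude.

The obvious reading is that doubled coherence, seen consistently across rats with trial numbers matched, means that CA1 cells lock more tightly to theta during successful recall.

However, spike–field coherence depends on firing rate as well as timing. With fewer spikes, random spiking noise makes up more of the spike train's spectrum, and coherence falls even when phase preference is unchanged. For roughly Poisson firing and modest coherence, it scales approximately with the square root of rate. A fourfold drop from 4 Hz to 1 Hz should therefore halve it, taking 0.20 to about 0.10, which is the whole of the supposed effect.

The planned adjustment does not address this. One factor per cell multiplies both conditions equally and leaves their ratio intact. Equal trial numbers still provide about six spikes per correct poke against one or two per error, and consistency across rats is expected if they all share the rate difference.

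The adjustment needs to use each cell's rate in each condition. Alternatively, repeatedly thin the correct-trial spikes to the error rate and recompute coherence, or use pairwise phase consistency across trials, which is not biased by spike count. On these numbers, I would expect the gap largely to disappear.

You could conclude that the cells fire more on correct trials. The coherence values are what unchanged phase locking would produce, so they give no evidence of tighter locking during recall.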